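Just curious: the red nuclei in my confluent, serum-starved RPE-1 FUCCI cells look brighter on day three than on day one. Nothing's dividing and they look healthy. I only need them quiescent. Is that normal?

Yes, that's normal. The red FUCCI reporter carries a fragment of Cdt1 that is degraded when cells go through S phase. Your starved cells aren't getting there, so the protein keeps accumulating, and no division dilutes it. Bright red nuclei are just what you'd expect after a few days of quiescence, and some variation between cells is normal too, partly because they stopped cycling at different times.

With a healthy monolayer, no mitoses and few or no green nuclei, you can go ahead with your experiment. Keep the starvation time the same between repeats, since cells held longer tend to be slower to re-enter the cycle. Change medium gently, because confluent sheets can peel and any scratch may prompt nearby cells to start cycling.

If you're imaging, set the red exposure on the day three cells so that they don't saturate. Red alone doesn't distinguish G0 from G1, so if you ever need evidence for a figure, a 24 hour EdU incubation should label no more than a few percent of nuclei, compared with nearly all in a growing control.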